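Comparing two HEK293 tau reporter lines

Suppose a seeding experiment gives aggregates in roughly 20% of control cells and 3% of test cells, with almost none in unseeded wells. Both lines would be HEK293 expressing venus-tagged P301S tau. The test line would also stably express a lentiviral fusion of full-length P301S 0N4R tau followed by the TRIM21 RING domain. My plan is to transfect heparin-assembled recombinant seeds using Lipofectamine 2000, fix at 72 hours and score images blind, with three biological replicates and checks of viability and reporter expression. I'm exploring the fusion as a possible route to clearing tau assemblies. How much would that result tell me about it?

Let's start with the drop from 20% to 3%, which is about 85% fewer aggregate-positive cells. Now we imagine that the fusion later disappoints, despite good viability and reporter expression, and ask what we missed.

One possibility is that the test line simply took up fewer seeds. Separately derived lines can differ in lipofection, and our checks wouldn't see that. But we would need roughly a sevenfold difference in effective delivery between healthy lines of the same background. That is unlikely, especially with a transduced pool, although a single clone would deserve a labelled-seed uptake check.

Another is that the tau portion does the work without any ubiquitination, by capping fibrils or diluting their venus signal. However, full-length P301S tau is itself a good aggregation substrate, so supplying more should generally sustain seeding, and dimming bright inclusions out of sight would take a large excess. Interference from the attached domain is possible, but there is a more natural explanation: incorporation clusters the RING domains, which activates them and marks the assembly for destruction. A matched fusion with an inactive RING would distinguish these.

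The likeliest way to go wrong is in how far we stretch the result. The fusion is present before the seeds arrive, so it can act on tiny, newly growing assemblies. We would get the same images whether or not it could dismantle a mature inclusion.

So we would have good evidence that the fusion strongly suppresses seeded tau aggregation in these cells, and a sound reason to pursue it. Degradation of nascent assemblies is the likeliest mechanism, though this comparison doesn't establish it. To claim clearance, we would next introduce or induce the fusion in cells already carrying aggregates, alongside the inactive RING version, and follow existing inclusions by live imaging, with insoluble tau measured at the end.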